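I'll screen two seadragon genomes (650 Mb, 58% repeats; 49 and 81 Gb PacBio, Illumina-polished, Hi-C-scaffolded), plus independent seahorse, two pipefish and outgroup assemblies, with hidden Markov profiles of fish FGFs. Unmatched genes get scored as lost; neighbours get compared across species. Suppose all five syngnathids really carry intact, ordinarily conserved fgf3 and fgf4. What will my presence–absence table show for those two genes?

Scoring unmatched genes as lost is safe only if an intact gene would reliably be both assembled and recognised, so those two steps need examining.

Assembly is the first concern. With 58% repeats, a locus could fall into a gap, and because fgf3 and fgf4 are normally close neighbours, one gap could remove both. However, 49 and 81 Gb over 650 Mb give roughly 75-fold and 125-fold long-read coverage, enough to span most repeats and recover ordinary single-copy genes. Illumina polishing removes most of the indels that could disrupt their reading frames. An occasional dropout remains possible, but a false family-wide loss would require the same region to fail in five separate assemblies. Nothing given suggests such a shared obstacle, and the comparison of neighbours would help expose a break or gap at that position.

Recognition is the second concern. Profiles can miss highly diverged genes, but ordinarily conserved Fgf3 and Fgf4 retain the FGF core of roughly 120 amino acids and should score far above threshold against fish profiles. Related family members will also match, particularly Fgf6 against the Fgf4 profile, but best scores and flanking genes distinguish them. If only predicted proteins are searched, an omitted gene model could produce an isolated blank, which a translated search of the locus would resolve. Such an omission is unlikely to recur throughout for conserved genes with a simple exon structure.

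The table should therefore show fgf3 and fgf4 as present in both seadragons, the seahorse and both pipefishes, as well as in the outgroups, most likely side by side near fgf19. An isolated absence would merit checking against the raw reads, but consistent absence across all five syngnathids is not an expected artefact of this screen.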